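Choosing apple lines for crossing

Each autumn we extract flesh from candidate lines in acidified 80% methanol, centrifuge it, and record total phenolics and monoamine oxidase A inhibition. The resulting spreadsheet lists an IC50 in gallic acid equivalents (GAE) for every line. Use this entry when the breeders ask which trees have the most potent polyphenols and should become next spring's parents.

1. Separate protein from polyphenols before ranking the lines. These extracts can retain thaumatin-like protein, whose fraction also inhibits monoamine oxidase A, so crude rankings could select parents for the wrong trait. Use non-denaturing Superdex 75 gel filtration and save the protein near 0.6 column volumes.

2. Collect beyond 1.3 volumes, because the resin holds polyphenols back. Finish a 120 mL column with 1 mL of 1 M NaOH, and neutralise that pool at once to protect its phenolics.

3. Compare crude extract and pools on reducing 15% SDS-PAGE, loading the equivalent of 20–35 mg of flesh. Any Coomassie band near 33 kDa must be absent from the polyphenol pools. Check every line, since the supporting evidence covers only one cultivar in vitro.

4. Determine GAE again to allow for losses, then assay the pools, protein and unseparated extract with matched buffer blanks.

5. Recommend parents by comparing corresponding polyphenol pools. Do not substitute a calculated protein correction, because the activities may not add. Record protein potency separately, noting that bound polyphenols may contribute to it.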